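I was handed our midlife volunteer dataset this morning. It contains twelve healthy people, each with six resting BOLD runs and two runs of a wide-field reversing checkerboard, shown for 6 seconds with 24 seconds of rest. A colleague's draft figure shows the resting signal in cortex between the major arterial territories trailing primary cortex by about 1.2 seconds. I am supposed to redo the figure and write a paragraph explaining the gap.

Most people would begin by calling this the time blood needs to reach the ends of the arterial tree. The sizes bother me, though. Arterial arrival spreads over only about half a second, while local hemodynamic responses differ by seconds. Watershed cortex may simply respond slowly, perhaps because its small vessels are sparser. One blood pressure change felt everywhere at once would then look like a wave.

Findings vary between labs and the direct evidence is narrow, so I need to check this in our volunteers.

First I'll filter the resting runs to 0.01–0.1 Hz and upsample to 0.2 seconds. Each voxel's lag will be the τ within ±6 seconds that maximizes corr[voxel(t+τ), gray matter mean(t)]. I'll keep peaks above about 0.3, after comparing that cutoff with an autocorrelation-adjusted null for our run length. Chance matches could otherwise draw false routes.

The checkerboard is my strongest test, because it drives visual cortex within about a tenth of a second. I'll map lags against the activated region's mean. If the same voxels are late again, their lateness needs no traveling trigger.

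Next I'll extract resting networks with spatial followed by temporal independent component analysis and time each network's voxels against its own signal. Small networks may span too little lag to tell me much.

Then I'll center every map, correlate it with the global map over shared voxels, and test the Fisher-transformed values across people. I won't lean on a composite whose offsets were aligned to the global map, since that inflates agreement. If networks share the delays, removing the global signal won't erase them, even with voxelwise shifts.

Provided the maps agree, I'll describe the gap as "most likely reflecting regional differences in hemodynamic response timing." I'll add that arrival and response delay probably covary, so lag alone cannot separate them, and that transport still adds delay in veins and sinuses.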